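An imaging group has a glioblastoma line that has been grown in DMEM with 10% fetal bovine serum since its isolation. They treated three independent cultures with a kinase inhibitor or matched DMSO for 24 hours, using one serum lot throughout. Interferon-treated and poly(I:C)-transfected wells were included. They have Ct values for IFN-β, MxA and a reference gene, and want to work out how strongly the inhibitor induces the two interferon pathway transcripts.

Every treated well contains the transcript that the cells would have made anyway, plus whatever the treatment adds. Call these amounts B and S. A vehicle well measures B, so the ratio of treated to vehicle is (B + S)/B, or 1 + S/B.

That ratio describes induction from rest provided the medium has not already raised B. Human platelet lysate can raise it by activating type I interferon signalling in glioblastoma cells, although the evidence for this is narrow. Cells grown in lysate therefore call for adaptation to fetal bovine serum and a comparison of baselines. This line has only ever grown in fetal bovine serum, so that cause is absent and the matched DMSO wells are the right reference.

The calculation follows from the way PCR works. With doubling at each cycle, the starting amount is proportional to 2^(−Ct).

1. Average the technical replicates for each sample. Confirm that the reference gene is steady across treatments and that the primers amplify with close to full efficiency.
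2. Calculate ΔCt = Ct(target) − Ct(reference). Subtracting cycles divides one amount by the other, which corrects for RNA input.
3. Within each culture, calculate ΔΔCt = ΔCt(inhibitor) − ΔCt(DMSO). This divides B + S by B.
4. Average the three ΔΔCt values and find their confidence interval on that scale. Convert the mean and limits with 2^(−ΔΔCt).
5. Apply the same calculation to the positive controls. Interferon should raise MxA, and transfected poly(I:C) should raise IFN-β relative to its control.

If IFN-β is undetectable in the DMSO wells, B is too small to measure, so report detection after treatment without an exact ratio. Otherwise, the group can report the fold changes as calculated, with no change of medium and no extra culture arm.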